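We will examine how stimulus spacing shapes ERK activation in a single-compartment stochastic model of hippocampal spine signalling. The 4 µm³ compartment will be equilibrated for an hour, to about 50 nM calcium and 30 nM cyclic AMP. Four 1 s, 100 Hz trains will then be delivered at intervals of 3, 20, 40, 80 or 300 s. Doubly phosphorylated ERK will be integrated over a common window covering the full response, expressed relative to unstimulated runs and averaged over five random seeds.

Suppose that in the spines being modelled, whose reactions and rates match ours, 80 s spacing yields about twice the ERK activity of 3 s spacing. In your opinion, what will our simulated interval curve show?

With matching reactions and rates, the obvious expectation is that the model reproduces the advantage of spacing, giving about twice the integrated ERK activity at 80 s as at 3 s.

The volume could undo this, because 4 µm³ is roughly 40 times that of a typical spine. It holds about 120 free calcium ions and 70 cyclic AMP molecules at rest, compared with two or three of each in a 0.1 µm³ spine, so fluctuations are damped about sixfold. For that to change the ranking, the spacing benefit would have to depend on chance threshold crossings. Here, 100 Hz trains drive messengers far above resting numbers, their rapid fluctuations are averaged by slower downstream enzymes, and ERK is integrated over the whole response. Nothing described suggests a noise-triggered switch, so the larger volume should mainly reduce scatter between seeds.

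The straightforward expectation holds. The curve should rise from 3 s to roughly double at 80 s, probably with 20 and 40 s intermediate, while the 300 s runs will reveal whether it then plateaus or declines.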